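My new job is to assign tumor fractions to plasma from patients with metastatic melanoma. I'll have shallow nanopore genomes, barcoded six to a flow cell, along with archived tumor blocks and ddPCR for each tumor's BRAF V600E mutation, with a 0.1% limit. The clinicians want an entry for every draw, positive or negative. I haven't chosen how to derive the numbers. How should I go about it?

I have one local measurement and one global one, and must decide what each can say when it reads low. A local test can come up empty because its particular target is missing, however much else is there. A global fit can return a number even where it no longer follows the quantity being fitted.

If I doubled the BRAF fraction throughout, every negative would become "under 0.2%", and I might hide patients with plenty of circulating tumor DNA. In colorectal cancer, driver-negative plasma sometimes shows substantial genome-wide signal, for reasons still unresolved. If I used ichorCNA throughout, I might report background as disease, since it flattens near 5% in some datasets. In others it gives zeros despite detectable variants. For melanoma on nanopore I can only suspect these problems, and I certainly can't borrow anyone's cutoff.

I'll run ichorCNA on every draw, without letting the ddPCR limit cap the answer. Through the same library preparation and flow cells I'll put healthy plasma that stays outside the reference panel, and plasma from patients independently known to have low burden. Their scores should reveal our floor. Correlating the two assays within each quartile of positive BRAF fractions should show whether agreement fails at the bottom.

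Draws on a plateau will be entered as "unquantifiable by sequencing", and zeros as "tumor DNA not excluded". BRAF-negative draws well above the floor will keep their estimates, marked as plausibly real, and I'll look for the same gains and losses in their tumor blocks.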